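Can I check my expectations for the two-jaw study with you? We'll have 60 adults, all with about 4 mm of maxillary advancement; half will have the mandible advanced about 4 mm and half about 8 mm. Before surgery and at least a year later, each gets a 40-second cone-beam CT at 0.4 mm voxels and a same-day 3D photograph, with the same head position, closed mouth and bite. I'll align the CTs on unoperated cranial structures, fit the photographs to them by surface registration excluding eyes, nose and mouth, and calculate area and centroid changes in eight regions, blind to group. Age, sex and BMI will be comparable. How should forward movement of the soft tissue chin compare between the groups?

Let's start with the anatomy. The soft tissue chin is closely attached to the mandibular symphysis and usually follows it forward at roughly 90 to 100%. Both groups get the same maxillary advancement, so we are looking for the effect of an extra 4 mm at the mandible.

Could we lose that in aligning photographs to CTs? We have two instruments, and a 40-second scan allows some movement. But they are taken on the same day with the same posture and bite, and we exclude the features that image or reproduce poorly. We would expect fitting errors of roughly half a millimetre to a millimetre. Each photograph is fitted to its own day's CT, so both surfaces show the same chin and the fit cannot absorb the advancement. The link between dates comes from unoperated skull. To erase our difference, we would need nearly 4 mm of error that changes between visits and falls preferentially on one group, which is implausible here.

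Next we ask what might not cancel between groups. Patients needing 8 mm may start with more chin muscle strain on closing their lips, and may receive a different jaw rotation. That can alter how far the chin moves per millimetre of nominal advancement, but we would expect it to adjust the gap by perhaps a millimetre, leaving its direction intact. By a year, swelling has resolved, and somewhat greater relapse after the larger movement should only trim the difference.

So we should expect the chin to move forward about twice as far in the 8 mm group: roughly 7 to 8 mm against 3.5 to 4 mm, a difference of about 3 to 4 mm. Regional centroids may move a little less than the most prominent chin point, but our method should resolve the contrast comfortably.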